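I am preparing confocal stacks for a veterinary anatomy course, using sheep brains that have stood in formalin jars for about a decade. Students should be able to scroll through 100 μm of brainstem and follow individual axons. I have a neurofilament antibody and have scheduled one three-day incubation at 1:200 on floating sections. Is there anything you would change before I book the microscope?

Schedule three 72-hour primary incubations at 4 °C, making up fresh antibody at 1:200 each time. After years in formalin, a single incubation may label just the surfaces, so axons would seem to vanish midway. Renewal often fills the gap without retrieval or clearing. Follow with two fresh two-hour secondary incubations. Before any staining, give the sections 18–24 hours of ultraviolet light in PBS to dim autofluorescence. The approach has mainly qualitative support, from human brain, so confirm even brightness through your sheep stacks alongside a no-primary control.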